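A leaf in liquid nitrogen glows strongly near 735 nm, in a band attributed to photosystem I. Beneath it runs a tail of light from photosystem II. Anyone who overlooks that tail overestimates the energy passing between these two parts of the photosynthetic machinery.

Bacteria in dark wood liquor can fade it as they grow, probably by digesting coloured compounds. The photometer registers only the sum of colour and turbidity, so a growing culture may look dormant. We ask users to remember both cases, because each assigns two contributions, in changing proportions, to a single source.

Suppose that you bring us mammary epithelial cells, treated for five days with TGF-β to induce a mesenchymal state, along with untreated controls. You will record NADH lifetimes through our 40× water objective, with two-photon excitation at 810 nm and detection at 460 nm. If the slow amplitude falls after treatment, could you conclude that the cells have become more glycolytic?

Keratin could lie beneath your NADH signal as the tail does in the leaf. It may also dwindle like the liquor's colour, since cells often lose keratin during this transition. That alone could lower the slow amplitude and imitate a glycolytic shift.

For mammary cells this is a suspicion to test. In keratinocytes, keratin's 1.5 ns fluorescence does pass for bound NADH in good biexponential fits, and worsens markedly from about 780 nm. Ask us for a 725–810 nm sweep of both groups and a keratin-free line. A lifetime climbing toward 1.5 ns only in keratin-bearing cells would support the suspicion. Then repeat at 720–750 nm and immunoblot both groups. If keratin has fallen, withhold the metabolic interpretation until an independent assay supports it.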